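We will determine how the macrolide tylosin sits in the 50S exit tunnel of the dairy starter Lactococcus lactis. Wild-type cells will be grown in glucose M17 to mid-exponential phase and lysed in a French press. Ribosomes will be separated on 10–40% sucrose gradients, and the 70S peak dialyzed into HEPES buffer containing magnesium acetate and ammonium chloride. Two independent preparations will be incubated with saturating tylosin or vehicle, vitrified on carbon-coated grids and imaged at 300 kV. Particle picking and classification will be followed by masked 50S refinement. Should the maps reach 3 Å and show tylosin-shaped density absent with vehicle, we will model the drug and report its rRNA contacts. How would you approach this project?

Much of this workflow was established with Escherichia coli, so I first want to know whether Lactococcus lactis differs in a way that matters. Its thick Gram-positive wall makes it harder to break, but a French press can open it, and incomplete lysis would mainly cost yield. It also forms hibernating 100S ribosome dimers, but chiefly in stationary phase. Still, a gradient only sorts particles as they are during the spin, so I cannot assume that a dialyzed 70S fraction stays free of dimers, even from growing cells. Suppose many ribosomes did pair up. That would undermine an experiment using this fraction as a monomer control. This project, however, asks about a pocket inside the 50S, and the dimers join through their 30S subunits. With masked 50S refinement, each partner is simply another usable particle.

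Next I ask whether the drug could be missing or misidentified. Erm methylation can weaken macrolide binding, but nothing suggests that this wild-type starter carries it, and an empty site would fail the stated condition for modeling. Leftover nascent peptide would be present with vehicle as well. At 3 Å, a lactone ring with its sugars should be recognizable enough to position against the surrounding nucleotides, and the second preparation tests reproducibility.

I would proceed as planned, and report the rRNA contacts if the maps meet the stated resolution and show tylosin-shaped density only with the drug.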